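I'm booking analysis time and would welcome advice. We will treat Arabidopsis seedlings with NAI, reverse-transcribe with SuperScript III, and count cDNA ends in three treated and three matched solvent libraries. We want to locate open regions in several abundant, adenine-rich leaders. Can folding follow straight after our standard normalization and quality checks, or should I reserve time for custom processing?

People often worry that broken RNA will mimic probe signal, but your matched controls measure that background. What caught my eye was how much your answer depends on one type of base. When an assay is relatively deaf to one component, regions full of it seem quiet for purely technical reasons.

That can happen when TGIRT-III reads NAI adducts as mutations. Adenine may then show the smallest increase of any base, possibly because its adducts are inefficiently converted, so weak signal alone is no evidence of pairing.

You, however, are counting the places where reverse transcription stops. No conversion into mutations is required, and adenine gives strong NAI signals in this kind of assay. Book the ordinary amount of time, subtract the control stops, check replicate agreement, normalize as usual and fold with the adenine constraints included.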